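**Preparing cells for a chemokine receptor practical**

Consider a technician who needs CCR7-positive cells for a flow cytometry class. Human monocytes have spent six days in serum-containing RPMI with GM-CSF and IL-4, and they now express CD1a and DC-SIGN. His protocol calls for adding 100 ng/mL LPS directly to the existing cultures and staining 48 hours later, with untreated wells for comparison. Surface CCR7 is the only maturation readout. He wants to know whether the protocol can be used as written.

Whether the old medium can stay depends on the stimulus. When TNF-α alone drives maturation, leftover IL-4 suppresses CCR7 and must be washed out. These cultures receive LPS, with which IL-4 has little or no effect on CCR7. Extra washes would cost time and cells for no expected gain.

The technician should therefore proceed as written. He adds LPS to the existing wells, collects floating and attached cells after 48 hours, and stains for CCR7. The class then gates on live single cells and compares the treated and untreated samples.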